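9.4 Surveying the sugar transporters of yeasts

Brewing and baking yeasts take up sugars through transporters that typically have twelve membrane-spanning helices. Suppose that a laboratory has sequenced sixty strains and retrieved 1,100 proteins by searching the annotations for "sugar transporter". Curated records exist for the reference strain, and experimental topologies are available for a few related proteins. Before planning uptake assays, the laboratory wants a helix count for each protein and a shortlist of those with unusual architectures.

Collections like this arise when a few ancestral genes are duplicated and then inherited by many strains. The 1,100 proteins therefore pose nearly the same few prediction problems over and over. One overlooked helix spoils a count, and the same helix may be overlooked in every copy.

General benchmarks deliberately exclude such repetition. Choosing their winner is consequently unsafe: a program that is right four times in five overall may be right only half the time within a family. Profile-based programs are also vulnerable, however thoroughly the fold has been studied.

Begin by estimating from curated records how many entries should have twelve helices, allowing for unrelated proteins caught by the search. Trim any transit or signal peptides, and constrain the N-terminus exposed by signal peptide removal to be non-cytosolic.

Next comes the decisive step. Run several predictors built on different algorithms, and grade each against well-characterized members of every large subfamily, using the pipeline intended for the full survey.

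Then gather experimental evidence. A homolog may donate its topology if identity exceeds 40%, it has over 80% of the query's length, and the alignment covers all helices. Combine the sources at each residue:

Support for a label = summed weight of sources giving that label / total weight.

A predictor's weight is its per-protein accuracy, between 0 and 1, whereas experimental evidence receives about 20. Supply the supports as constraints to a topology hidden Markov model. Its best path gives the count, and the mean posterior probability of the labels on that path gives the reliability. A threshold near 0.85 is a starting value that needs local calibration.

Finally, examine unexpected counts, divided votes and unreliable paths before shortlisting anything. The evidence for this procedure is limited to helix counts in GPCRs with older programs, and laboratories disagree about rankings even there. Confirm its performance on known transporters.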